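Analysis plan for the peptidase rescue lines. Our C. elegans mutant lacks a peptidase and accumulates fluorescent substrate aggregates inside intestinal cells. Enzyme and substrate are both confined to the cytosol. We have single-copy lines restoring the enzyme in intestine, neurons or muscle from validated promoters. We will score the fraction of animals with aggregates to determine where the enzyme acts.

We will assign the site of action directly to the tissue that rescues, calculating (M − T)/(M − B) from the mutant, transgenic and wild-type frequencies, respectively.

That inference would be unsafe for a secretory convertase, which can sometimes rescue from tissues lacking detectable substrate, possibly after release. Findings there vary between labs, so each phenotype needs checking with several tissues and tissue-specific removal. Our peptidase and its substrate stay in the cytosol and must share a cell to meet. The standard rescue comparison therefore answers our question.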